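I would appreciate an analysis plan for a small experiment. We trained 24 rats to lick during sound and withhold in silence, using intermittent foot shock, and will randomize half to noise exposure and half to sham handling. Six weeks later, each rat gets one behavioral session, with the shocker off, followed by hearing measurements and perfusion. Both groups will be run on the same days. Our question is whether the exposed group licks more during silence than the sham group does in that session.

Your shock-free session and a straightforward comparison of the groups are suitable.

Turning shock off becomes a problem when animals are judged against a cutoff established under shock, or are tested day after day while their suppression wears away. Normal rats then look positive, and the groups draw closer together. Daily tracking therefore needs the training shocks to continue. You have one session per rat, and your reference is a sham group with the same delay and the same test conditions. Extinction cannot accumulate across sessions, and any general loosening of suppression is already included in your reference.

1. Confirm stable performance in every rat before randomizing, and keep handling and water restriction alike afterward.
2. On the test days, interleave the groups across boxes and times, with the operator unaware of assignment.
3. Present the trial mixture used in training, for example about 200 sound and 50 silent trials of eight seconds each, in random order. Reward sound licking as before, and give no water in silence.
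4. Discard stretches without licking that start on a sound trial, since the rat was not working then.
5. Divide each animal's silent licks by its retained silent trials, both overall and separately for each preceding frequency band.
6. Compare the overall scores between groups, with the rat as the unit, using a permutation test or another test chosen in advance. Report the difference and its confidence interval, and adjust for multiple comparisons if you also test individual bands.
7. Compare sound-trial licking and examine the hearing thresholds, so that you can assess motivation and hearing loss as alternative explanations.

Your shams may well lick more than they did in training, which does not invalidate this comparison. Show every animal against the sham range, because only some exposed rats may be affected, and describe any excess as tinnitus-like behavior.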